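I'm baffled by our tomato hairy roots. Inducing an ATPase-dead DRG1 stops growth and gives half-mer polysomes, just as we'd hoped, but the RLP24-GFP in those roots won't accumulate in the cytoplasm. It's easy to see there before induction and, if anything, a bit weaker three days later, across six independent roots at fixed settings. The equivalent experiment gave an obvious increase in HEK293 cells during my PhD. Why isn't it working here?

My best bet is that the block is working and the reporter can't show it. Human RLP24 starts mainly nucleolar, so a rise is obvious. The tagged Arabidopsis equivalent, RPL24C, is already strongly cytoplasmic and can dim there when release is blocked. Fluorescence sums free and particle-bound protein, so the trapped pool can grow while the total falls. Tomato may well behave similarly, though that needs checking.

Switch to modestly expressed YFP-NOG1, using the tomato counterpart of NOG1-1, whose recycling should also depend on this step. BUD20 or MRT4 are fallbacks. Pick dim roots with crisp nucleoli and dark cytoplasm before inducing, then look for a cytoplasmic rise at three days. Measure cytoplasm and nucleoli separately, excluding vacuoles and subtracting background from GFP-free roots.

Meanwhile, blot your gradient fractions, using any you've saved. More RLP24-GFP per cytoplasmic 60S after induction supports retention, whereas signal mostly at the top indicates unincorporated protein. Mass spectrometry can confirm that native RLP24 and NOG1 are retained.

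I'd also consider these causes:

- The fusion is in excess or poorly incorporated. This is especially likely with a 35S promoter, though even its own promoter may not clear the cytoplasm. The tag also adjoins the tail that recruits DRG1, so it could be impairing release even before induction.
- GFP is being cleaved off. Free GFP is stable and fills the cytoplasm and nucleoplasm regardless of DRG1. Run an anti-GFP western on uninduced and induced tips, extracted straight into hot SDS buffer to limit cleavage in the tube. If there's a strong band near 27 kDa, change the linker in your next fusion.
- Three days is too late. Arrested roots reduce ribosome production and their cells vacuolate, so an early rise may have passed. Image the same meristem zone at 0, 3, 6, 12 and 24 hours beside mock-induced roots.

Six roots sharing one construct would all share its flaws, so more of the same won't help. Only if a well-behaved reporter stays nuclear throughout and the fractions show no retention would I question the cytoplasmic block, since half-mers fit a 60S shortage without showing where it arises.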